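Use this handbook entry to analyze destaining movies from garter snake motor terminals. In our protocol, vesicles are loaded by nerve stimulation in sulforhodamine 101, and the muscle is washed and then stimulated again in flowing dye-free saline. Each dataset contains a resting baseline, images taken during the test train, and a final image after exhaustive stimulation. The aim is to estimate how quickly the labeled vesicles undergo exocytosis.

Destaining reports fusion only when dye escapes before the vesicle is retrieved. FM4-64 lingers in membranes, so it calls for a cyclodextrin scavenger during stimulation. Evidence on that bias is mixed, and FM4-64 users should check that faster-dissociating FM2-10 destains no faster. Sulforhodamine 101, however, is a water-soluble marker carried in the vesicle's fluid. It has no slow membrane dissociation step, so the ordinary procedure applies.

1. Use the recordings made in plain flowing saline, because flow removes dye that is already dissolved.
2. Inspect the baseline and exclude unstable runs, since bleaching and movement can resemble release.
3. Subtract the fluorescence left after exhaustive stimulation, because it represents background and dye that stimulation cannot release.
4. Normalize to baseline so that terminals with different loading can be compared.
5. Divide the loss rate in each time window by that window's starting fluorescence, which gives the fractional release rate.
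6. Fit a single exponential if this rate stays constant. Otherwise, report it by window, because one number would hide the change.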